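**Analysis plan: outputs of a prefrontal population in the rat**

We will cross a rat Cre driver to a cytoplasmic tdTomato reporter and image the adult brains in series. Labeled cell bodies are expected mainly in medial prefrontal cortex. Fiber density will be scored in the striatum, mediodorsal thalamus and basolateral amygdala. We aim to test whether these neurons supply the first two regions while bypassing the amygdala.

The word "bypassing" makes the hypothesis depend on an empty region. A reporter cross can label one pathway heavily and show nothing in another that viral tracing reveals. This is known from a mouse cortical line and is unestablished in these rats, which is reason to test the absence directly. Strong striatal signal will not count as a sensitivity control for the amygdala.

**Reporter map.** We will use tdTomato to describe every pathway that it labels.

**Injections.** Adult Cre-positive reporter rats will receive a Cre-dependent GFP AAV in one hemisphere, delivered slowly, with a five-minute wait before withdrawal. A pilot will set titer and volume, starting from the mouse volume of 200 nL. A Cre-negative littermate will be injected identically.

**Coverage.** Sites will span the prefrontal subdivisions containing labeled cells and will include large, strongly expressing injections. For each brain, we will record spread into neighboring areas and layers.

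**Tissue and imaging.** At three to four weeks, we will perfuse with 4% formaldehyde and postfix for 24 hours. Serial two-photon imaging will start from 910 nm excitation, 1 μm pixels and 50 μm plane spacing.

**Search.** We will inspect the whole basolateral amygdala on both sides, as well as the routes leading to it. The target will be searched even if those routes look empty, because terminal branches can be visible without an identifiable parent tract.

**Specificity.** GFP-positive somata must be tdTomato-positive, and the Cre-negative brain must be blank. If either requirement fails, we will lower the dose and repeat before interpreting any axons.

**Decision.** Amygdala branches in material that passes both requirements will be accepted as a projection, and we will reject the bypass hypothesis whatever the reporter shows. If none appear, we will report the projection as "not detected" and tabulate the source areas and injection sizes.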